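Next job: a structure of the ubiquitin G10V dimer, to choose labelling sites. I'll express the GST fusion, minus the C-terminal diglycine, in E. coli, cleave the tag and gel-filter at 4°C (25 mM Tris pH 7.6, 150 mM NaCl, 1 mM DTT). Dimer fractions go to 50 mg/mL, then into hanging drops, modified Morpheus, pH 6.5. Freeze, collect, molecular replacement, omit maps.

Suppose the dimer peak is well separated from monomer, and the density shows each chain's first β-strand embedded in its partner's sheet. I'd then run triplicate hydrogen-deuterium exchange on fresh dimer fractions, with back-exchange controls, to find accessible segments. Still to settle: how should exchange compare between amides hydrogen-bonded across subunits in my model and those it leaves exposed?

The prediction depends on whether the crystallized dimer is also the species being labelled. At 50 mg/mL, chains of about 8.5 kDa are roughly 6 mM, enough to favour weak lattice contacts. However, the dimer was isolated before crystallization, and embedding a strand in a partner's sheet requires substantial unfolding. Packing could readily adjust the hinge angle, but is unlikely to replace an existing interface with a strand swap.

Dilution into deuterated buffer, to perhaps a few micromolar, could instead cause dissociation. A well-separated peak suggests a lifetime beyond the roughly hour-long cold column run, whereas exposed amides exchange in about a second or less near pH 7.6 at room temperature, and roughly tenfold more slowly in the cold. Fresh dimer should therefore comfortably outlast the time needed to develop contrast.

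Amides hydrogen-bonded across subunits should exchange much more slowly than exposed, unbonded ones, roughly over minutes to hours or longer versus seconds, with weaker protection at strand ends and the hinge. Fast segments with outward-facing side chains are sensible labelling candidates. The first strand is also protected in monomeric ubiquitin, so this pattern would agree with the swap without independently proving it.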